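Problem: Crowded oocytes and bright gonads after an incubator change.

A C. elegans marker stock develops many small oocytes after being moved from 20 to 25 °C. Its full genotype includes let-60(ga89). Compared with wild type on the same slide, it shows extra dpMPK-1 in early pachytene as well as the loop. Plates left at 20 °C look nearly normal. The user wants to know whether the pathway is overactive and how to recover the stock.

Likely cause: Ras signaling has increased. The ga89 allele is a temperature-sensitive gain of function, and this is its expected behavior when warmed.

Interpretation: Doubt about bright staining is warranted when the increase is limited to the loop and oocytes are normal. That occurs on removal of rskn-1, which nevertheless counteracts activated Ras and intensifies weak mpk-1 defects. An uncharacterized mutant with that appearance needs testing in both backgrounds. Likewise, lip-1 strains need their own regional staining and output measurements, since laboratories differ over the direction of the change. This stock, however, carries a known activating allele and shows the early pachytene signal associated with small oocytes. The straightforward reading holds, and no diagnostic crosses are needed.

Remedy: Restart the culture from the plates kept at 20 °C, and verify the incubator with an independent thermometer. Examine age-matched adults in the next generation to confirm that their oocytes look as they did before. Shift animals to 25 °C only when the Ras phenotype is wanted, always with wild-type controls alongside.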